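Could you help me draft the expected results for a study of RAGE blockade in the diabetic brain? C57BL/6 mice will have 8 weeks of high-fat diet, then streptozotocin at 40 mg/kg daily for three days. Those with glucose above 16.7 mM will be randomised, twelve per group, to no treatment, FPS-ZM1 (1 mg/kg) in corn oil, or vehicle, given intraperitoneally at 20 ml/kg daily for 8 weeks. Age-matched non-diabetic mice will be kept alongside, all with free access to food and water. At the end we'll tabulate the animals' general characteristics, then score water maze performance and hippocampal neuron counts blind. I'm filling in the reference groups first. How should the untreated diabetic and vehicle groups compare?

The two diabetic groups should match only if the injections are inert. For a 30 g mouse, 20 ml/kg is 0.6 ml of corn oil daily, or about 34 ml over eight weeks, roughly the animal's own weight.

Each dose holds about 5 kcal, against a daily intake of roughly 12 to 15 kcal. Incomplete absorption and reduced eating would offset some of this, but even partial uptake could alter adiposity and glycaemia. Oil also clears slowly from the peritoneum, so much of it will accumulate, causing distension and granulomatous inflammation. That can impair swimming and plausibly affect the hippocampus.

Giving the drug group the same oil does not guarantee cancellation. RAGE blockade could dampen oil-induced inflammation, which would look like protection against diabetes.

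As written, the groups should not be drafted as equivalent. Vehicle mice will probably be heavier, partly from retained oil, with swollen abdomens, lower food intake, more inflammation and possible welfare losses. Maze performance may be worse, while shifts in glucose and neuron counts are less predictable. The vehicle should be changed before starting, preferably to a mostly aqueous formulation, or cut to about 1 to 2 ml/kg with tolerability checked. Similar results in the two groups would then be a reasonable expectation.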